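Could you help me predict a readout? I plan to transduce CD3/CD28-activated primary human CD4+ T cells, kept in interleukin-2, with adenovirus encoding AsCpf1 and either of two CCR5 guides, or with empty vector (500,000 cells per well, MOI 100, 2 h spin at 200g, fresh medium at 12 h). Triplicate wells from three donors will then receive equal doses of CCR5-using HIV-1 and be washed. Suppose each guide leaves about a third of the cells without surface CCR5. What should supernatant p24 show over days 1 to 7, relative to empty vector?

I start with the cells that remain susceptible. If editing removes CCR5 from about a third of potential targets, two thirds can still be infected, so the first round should yield roughly two thirds as much virus. Later rounds can compound that disadvantage because each burst finds fewer usable cells.

Could editing instead lower p24 by killing cells or slowing their growth? The empty vector shares the adenoviral load and spin, leaving only the added burden of the nuclease and its cuts. To rival the receptor effect, that burden would have to remove about a third of the productive cells. I would expect much less in activated T cells supported by interleukin-2, and CCR5 itself is dispensable for their survival. Viable counts at challenge and in uninfected wells would confirm this.

I therefore expect p24 to rise in all cultures, but more slowly with either guide. Day 1 should be low and similar across groups, largely reflecting residual inoculum. A gap should emerge around days 3 to 5, with edited cultures at roughly one third to two thirds of the empty-vector level by days 5 to 7. That is partial protection, with continued replication in the cells that retain CCR5.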